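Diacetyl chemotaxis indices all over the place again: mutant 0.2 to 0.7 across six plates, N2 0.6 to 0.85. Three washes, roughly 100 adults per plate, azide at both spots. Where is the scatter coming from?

My best bet is uneven handling, which shows most in the mutant because N2 is near its ceiling. With 100 worms, sampling alone gives a standard deviation of 0.07 to 0.09. That explains much of the N2 spread, but the mutant's range is about twice what I'd expect.

In order, I should check:

1. Waiting time and leftover food. Later plates get hungrier worms, and three washes can still leave bacteria. I'll wash until the supernatant is clear and stagger batches to equalize the wait.
2. Moisture. Wet origins trap and clump worms. I'll use one pour, dry plates equally and wick off the drop.
3. Age or movement. A slow mutant may be unevenly staged or still traveling at scoring. I'll synchronize tightly and count worms at the origin separately.
4. Spotting. Diacetyl evaporates, so I'll make 1:1,000 fresh in ethanol, spot 1 µl and close the lid immediately. Azide should be 1 µl of 1 M per spot.

First I'll sort the existing indices by day and loading order. Then I'll run six plates per strain from one batch each, alternating strains and scoring at 60 minutes. A trend with order implicates timing, while crowded origins implicate moisture or movement. If the plates agree, the cultures probably varied. If scatter persists, I'll use 150 to 200 worms per plate and compare daily means over four days.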